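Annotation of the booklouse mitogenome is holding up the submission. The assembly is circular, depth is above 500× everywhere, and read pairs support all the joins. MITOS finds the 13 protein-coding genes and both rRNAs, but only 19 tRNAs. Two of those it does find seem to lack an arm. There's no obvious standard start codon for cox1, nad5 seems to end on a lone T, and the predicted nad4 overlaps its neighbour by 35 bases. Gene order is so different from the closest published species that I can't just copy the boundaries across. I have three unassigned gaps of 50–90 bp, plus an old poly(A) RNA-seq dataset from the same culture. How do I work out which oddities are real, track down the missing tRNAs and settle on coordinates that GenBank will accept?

Most of these oddities are probably real. Truncated tRNAs, unusual cox1 starts and incomplete stops are familiar in insects, and booklice are heavily rearranged. The nad4 overlap is the likeliest annotation error. I would work in this order:

1. Recheck the protein boundaries using translation table 5 and alignments with several psocodeans, which work regardless of gene order. Look for a later start in nad4 or its neighbour, or an earlier incomplete stop. A seven-base nad4/nad4L overlap is common, but keep 35 only if conservation supports it.

2. Search both strands of each gap, with 30 to 50 flanking bases, using ARWEN and MiTFi at relaxed thresholds. Favour candidates with a missing anticodon, a sound anticodon stem and similarity to relatives. Refold the two truncated tRNAs too. A missing D arm is normal in trnS1.

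3. If any remain missing, check for misidentified duplicates, then search the control region and rRNA ends, which are often overextended. Some booklice have multiple mitochondrial chromosomes, so check leftover high-depth contigs before reporting a tRNA as not detected.

4. Map the RNA-seq with soft clipping, keeping the poly(A) tails. Untemplated As immediately after the nad5 T confirm a stop completed by polyadenylation. An abutting downstream tRNA is also good support. Expect few mature tRNAs in this library.

5. For cox1, look near the conserved amino terminus for ATN, TTG or GTG. Transcript coverage can narrow the boundary, though it often fades at the 5′ end. If no start is defensible, mark the CDS as 5′ partial with a note.

For submission, prepare a five-column feature table. Give nad5 a transl_except with the T's position and aa:TERM, noting that the stop is completed by added 3′ A residues. A supported nonstandard cox1 start takes aa:Met. Put the sequence origin outside any gene before finalising coordinates, then validate with table2asn using genetic code 5. GenBank does not require all 22 tRNAs.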